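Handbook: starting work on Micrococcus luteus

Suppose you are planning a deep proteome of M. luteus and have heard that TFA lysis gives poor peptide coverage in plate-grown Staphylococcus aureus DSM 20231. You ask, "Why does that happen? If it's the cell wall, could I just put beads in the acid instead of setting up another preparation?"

Nobody knows why. Incomplete wall breakage is possible, as are losses during digestion or measurement.

1. Make the complete urea bead-beating workflow your alternative, since beads in acid might solve nothing.
2. Prepare one M. luteus culture both ways, ideally in triplicate, to learn whether this species is affected.
3. Count identified peptides at equal loads and identical acquisition, with match-between-runs off, because killing and yield do not establish coverage.
4. Adopt TFA if it keeps pace. Otherwise, or without a comparison, choose bead-beating.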